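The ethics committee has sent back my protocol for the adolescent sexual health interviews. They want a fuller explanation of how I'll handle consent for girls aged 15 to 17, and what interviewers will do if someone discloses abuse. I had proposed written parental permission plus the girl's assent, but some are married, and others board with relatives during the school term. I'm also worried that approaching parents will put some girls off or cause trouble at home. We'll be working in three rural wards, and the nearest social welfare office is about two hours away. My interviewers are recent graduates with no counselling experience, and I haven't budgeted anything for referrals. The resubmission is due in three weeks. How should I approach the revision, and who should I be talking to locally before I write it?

I would request a waiver of parental permission where national rules allow it, and build a funded referral pathway. Speak to the committee chair and district social welfare officer this week, then the nearest clinic's nurse in charge, a girls' or violence support organisation, head teachers, ward leaders and a few young women.

1. Confirm whether married minors can consent for themselves and what abuse you must report, including whether underage marriage or sex triggers reporting.
2. Justify the waiver by the risk at home, and offer an independent advocate. If it is refused, propose permission from a parent or caregiver, approached only with the girl's agreement. Avoid asking husbands.
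3. Explain the limits of confidentiality before each interview, and describe the study publicly as adolescent health research.
4. Write a one-page disclosure procedure: pause, listen without probing, check immediate safety and call a named safeguarding lead that day. Recent rape needs urgent care, with HIV prophylaxis within 72 hours and emergency contraception within 120.
5. Give female interviewers about three days of safeguarding training with role play, plus weekly debriefs.
6. Budget for an on-call counsellor, transport and treatment, cutting interview numbers if necessary.

Secure letters from referral providers in week two, then write a point-by-point response. If a ward has no workable referral route, interview only adults there until it does.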